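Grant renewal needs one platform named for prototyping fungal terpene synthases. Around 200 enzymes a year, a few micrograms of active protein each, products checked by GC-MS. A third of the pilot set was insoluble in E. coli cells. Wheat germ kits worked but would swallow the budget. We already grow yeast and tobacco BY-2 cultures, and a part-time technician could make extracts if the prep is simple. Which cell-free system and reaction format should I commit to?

I'd name tobacco BY-2 lysate, made in house and run as coupled transcription and translation in batch. It offers eukaryotic folding, usually far outyields yeast extract, and keeps reagent costs low because its mitochondria regenerate energy.

Start with 50 to 100 µL reactions in shaken 96-well plates at 25 °C for 24 to 48 hours, using T7 plasmids with a TMV omega leader. Even 50 µg/mL would meet your needs. Assay with about 50 µM prenyl diphosphate and 5 to 10 mM magnesium in glass vials, then extract with hexane. Include a no-template control and a Strep tag for cleanup, since lysate phosphatases can turn substrate into prenyl alcohols.

The main risk is the prep. Protoplasting and removing vacuoles on Percoll take practice, but you only need tens of millilitres of lysate a year, so a few batches should do. Before submitting, test ten pilot enzymes, including insoluble ones, in commercial BY-2 lysate (ALiCE).

I'd budget for two fallbacks:

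- E. coli extract at 16 to 20 °C is easier if technician time runs short, though some enzymes will probably remain insoluble.
- Wheat germ kits already work for you and become affordable when reserved for failures.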